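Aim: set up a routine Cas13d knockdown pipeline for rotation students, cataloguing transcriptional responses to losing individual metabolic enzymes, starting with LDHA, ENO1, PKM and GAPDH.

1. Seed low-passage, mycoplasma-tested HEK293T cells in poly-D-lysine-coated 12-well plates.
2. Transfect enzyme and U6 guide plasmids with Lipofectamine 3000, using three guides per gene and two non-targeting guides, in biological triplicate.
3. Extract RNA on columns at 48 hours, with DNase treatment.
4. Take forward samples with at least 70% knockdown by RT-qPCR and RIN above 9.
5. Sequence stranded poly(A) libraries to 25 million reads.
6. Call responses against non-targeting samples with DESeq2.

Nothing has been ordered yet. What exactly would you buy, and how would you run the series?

Before ordering, we should consider what each component does to the transcriptome. Lipid and plasmid DNA cause stress, but the non-targeting samples share that exposure, as they do the poly-D-lysine. Column extraction and DNase treatment should not create gene-specific responses either.

Cas13d is different because its activity depends on the guide finding a target. Once bound, it exposes a nuclease site that can also cut bystander RNAs. This collateral cleavage tends to increase with target abundance, and LDHA, ENO1, PKM and GAPDH are all very highly expressed. With plentiful enzyme from transient transfection in HEK293T cells, we risk widespread RNA loss and a stress response that we would attribute to metabolism.

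Would our safeguards catch it? Non-targeting guides leave the nuclease largely inactive, so they miss this effect. All three targeting guides could agree because each triggers the same damage, and the four genes could share a convincing but false glycolytic signature. Selecting strong knockdown may favour the most activated enzyme. A RIN above 9 excludes gross ribosomal RNA degradation but not messenger damage, and DESeq2 normalisation can conceal a global loss. Higher-fidelity Cas13d variants may help, but would need validation for each target, which suits a student pipeline poorly.

We could use siRNA instead. It has seed-driven off-target effects, but these generally differ between sequences, so agreement becomes informative. With either method, these enzymes are long-lived, and low mRNA at 48 hours may leave most of the protein working.

I am fairly confident that collateral cleavage is a serious risk, so I would make two changes. First, replace Cas13d with siRNA, buying three separate chemically modified duplexes per gene, two non-targeting duplexes and RNAiMAX, and calling responses shared across duplexes. Second, buy antibodies to the four enzymes and set the harvest by protein depletion, probably at roughly 72 to 96 hours. We can keep the remaining culture, quality checks and sequencing as written.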